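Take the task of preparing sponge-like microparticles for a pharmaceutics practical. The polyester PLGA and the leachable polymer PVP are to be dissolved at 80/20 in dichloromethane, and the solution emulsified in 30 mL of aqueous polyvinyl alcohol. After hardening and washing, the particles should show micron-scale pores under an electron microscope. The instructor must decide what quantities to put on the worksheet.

The critical quantity is the volume of polymer solution divided by the volume of water. For this blend, pore size rises and then falls as that ratio increases: pores are submicron at 1%, micron-scale at 2–2.5%, and small or absent from 3%. A convenient round measure, such as 1 mL in this bath, therefore overshoots. When still larger pores are wanted, hold the ratio at 2% and increase the share of PVP. For the practical, multiply the bath volume by 0.020–0.025 and specify 0.6–0.75 mL of solution.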